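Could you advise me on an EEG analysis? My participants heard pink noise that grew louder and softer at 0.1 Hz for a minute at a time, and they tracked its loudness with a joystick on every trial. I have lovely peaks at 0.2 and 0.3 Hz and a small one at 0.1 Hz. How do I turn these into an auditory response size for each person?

Use only 0.1 Hz. Rating can itself produce your higher peaks while barely touching the fundamental, so leave them out unless they persist in runs without rating.

First remove the brief responses to each loudness rise. Analyze raw − A + B, where A is the raw trial after a 0.5-second moving mean, and B is A after 2-second median and 1-second (full width at half maximum) Gaussian filtering. Then score mean log power at 0.1 Hz minus its two neighboring bins' average.

Nothing reliable may remain, which you should report. Anything remaining is provisional until you record no-rating runs.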